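A few rounded cells may be all that shows in a culture infected with a mild Newcastle disease vaccine vector. Because the vector is counted by visible damage, cell lines that change only subtly give falsely low counts, even though they are infected.

In kidney tubule chips, some compounds kill cells without raising the injury marker KIM-1 in the outflow. The marker must be made and then shed, and these compounds possibly reduce shedding. Both assays wait for a consequence that the event need not produce.

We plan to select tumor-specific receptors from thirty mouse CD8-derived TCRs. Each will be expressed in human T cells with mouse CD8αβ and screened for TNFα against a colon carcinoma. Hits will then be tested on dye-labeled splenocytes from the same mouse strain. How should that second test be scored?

Clearing a TCR means trusting an absent response, which misleads whenever responding takes more than recognizing.

| System | Event | Further requirement |
|---|---|---|
| Vector count | Infection | Visible damage |
| Kidney chip | Injury | Marker release |
| TCR test | Recognition | Cytokine production |

Splenocytes probably offer less antigen than tumor, enough for degranulation but too little for much cytokine. Scoring by TNFα could therefore make the panel look safer than it is.

Remember that a TCR with a good TNFα response to tumor can be nearly TNFα-negative on splenocytes, yet clearly positive for the degranulation marker CD107a.

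- Make CD107a primary, adding its antibody at the start of a five-hour coculture.
- Subtract the higher background, from medium alone or irrelevant TCRs on splenocytes.
- Call self-reactivity if either marker reproducibly exceeds background by three standard deviations of the negative controls.
- Never clear a TCR on TNFα alone.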